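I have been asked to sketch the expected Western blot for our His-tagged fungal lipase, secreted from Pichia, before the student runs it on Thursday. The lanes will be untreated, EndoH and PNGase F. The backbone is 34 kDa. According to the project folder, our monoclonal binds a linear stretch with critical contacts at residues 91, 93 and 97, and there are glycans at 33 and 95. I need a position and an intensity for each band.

My instinct is to draw the last band darkest, since all the glycoforms collapse together. But 95 sits between the contacts, and PNGase F will leave aspartate there in place of asparagine. Its absence from the contact list is little comfort, as a new negative charge could disturb its neighbours. Nothing in the folder shows binding after digestion.

I will therefore draw a dashed box at 34 kDa, labelled "protein present, possibly undetected". That is a precaution based on sparse evidence, and Thursday will test it.

The untreated lane gets a broad, higher band. EndoH should trim yeast high-mannose chains while sparing the asparagine and its first sugar, so I will draw that band solid, near backbone size.

The student also needs an anti-His blot and a Coomassie gel of the same digests. PNGase F runs near 35 kDa and could pass for our lipase, so an enzyme-only lane is essential. If both controls show lipase where the monoclonal shows nothing, I will conclude that digestion spoiled recognition.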